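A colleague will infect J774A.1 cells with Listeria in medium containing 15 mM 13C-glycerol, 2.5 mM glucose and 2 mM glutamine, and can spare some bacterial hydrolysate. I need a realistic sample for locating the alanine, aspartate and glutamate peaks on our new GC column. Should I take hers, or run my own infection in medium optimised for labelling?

A tracer that must cross a host cell alongside a preferred fuel may never arrive. In this system, 2.5 mM glucose can leave host and bacteria unlabelled, probably by limiting glycerol uptake. But that misleads you only if your answer depends on the label. You want retention times, and the bacterial protein contains all three amino acids, which elute at practically the same positions with or without 13C.

To measure glycerol use, your colleague should switch at infection to glucose-free medium with 20 mM tracer, for about six hours. For finding peaks, take her hydrolysate whichever medium she uses, and derivatise it as usual.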